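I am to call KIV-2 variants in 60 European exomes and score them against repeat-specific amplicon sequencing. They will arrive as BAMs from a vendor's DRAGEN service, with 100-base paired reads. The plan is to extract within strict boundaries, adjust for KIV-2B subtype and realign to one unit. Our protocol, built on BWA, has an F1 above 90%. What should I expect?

That score belongs to a whole chain of steps, and I would be swapping the first link. When the first link selects what the others get to see, their care cannot make up for a different selection.

My selector is the genome alignment, which decides whether an ambiguous read lands in KIV-2 or in a neighbouring kringle. Reads sent away stay lost, and reads wrongly admitted look like variants. So I suspect a lower F1. A drop of some twenty points is possible even between supposedly equivalent aligners, though the evidence is thin and gives me no figure for this vendor.

Realignment to one unit won't reset any of this, so I can't promise 90%. I'll request the FASTQs and map all reads to the whole genome with our validated BWA version, options and reference. Extraction comes after that, and then the amplicon comparison.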